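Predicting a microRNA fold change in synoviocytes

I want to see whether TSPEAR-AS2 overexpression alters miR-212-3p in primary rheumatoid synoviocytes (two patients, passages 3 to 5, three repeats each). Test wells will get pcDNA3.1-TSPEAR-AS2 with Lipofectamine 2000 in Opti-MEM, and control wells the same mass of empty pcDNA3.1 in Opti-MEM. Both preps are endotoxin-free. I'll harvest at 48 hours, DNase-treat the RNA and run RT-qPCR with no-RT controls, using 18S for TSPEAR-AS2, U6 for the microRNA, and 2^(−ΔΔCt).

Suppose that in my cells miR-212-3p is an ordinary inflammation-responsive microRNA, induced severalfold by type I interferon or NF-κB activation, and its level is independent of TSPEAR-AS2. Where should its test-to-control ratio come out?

Let's start with what enters the cells in each arm. As written, the test wells get plasmid with Lipofectamine, while the controls get plasmid in Opti-MEM alone. The DNA mass is matched, but its delivery isn't.

We can put rough numbers on that. One microgram of a 6 kb plasmid is about 150 billion copies, or around a million per cell for 100,000 cells. If lipid delivers just 0.1% to the cytosol, we have a thousand long DNA molecules per cell, ample to engage cGAS and STING. Naked plasmid mostly stays outside or is degraded in endosomes, so the controls see orders of magnitude less. Primary synoviocytes can respond to cytosolic DNA with type I interferon and NF-κB activation, and endotoxin-free preps don't prevent that.

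Could the response be too patchy or too brief to matter? Perhaps only a minority of cells express the construct, but sensing needs no nuclear entry, and secreted interferon reaches the neighbours. Signalling starts within hours, while mature microRNAs commonly last a day or more, so much of the rise should remain at 48 hours. Even if only half the cells responded fourfold, we would measure 2.5-fold. U6 normalisation won't cancel a specific induction, and the DNase and no-RT controls only address DNA carried into the PCR.

So we should expect a ratio above 1, plausibly about two- to fivefold, even though TSPEAR-AS2 does nothing to the microRNA. It could repeat in both patients and look like convincing regulation. We need to give the empty vector the same Lipofectamine treatment, which should bring the ratio back to about 1. Untreated and lipid-only wells, with an interferon-response transcript such as IFIT1, would show how much delivery contributes and whether the two plasmid arms are equally stimulated.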